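**Class exercise: before the assay begins**

Six days after plating without serum, adult rat insulin-producing cells are nearly all alive. Yet a glucocorticoid that would have made them divide on day one now fails to. The reason is unknown, and the practical answer is to dose early.

Yeast grown on ethanol expresses genes strongly from its ADH2 promoter. Yeast that first consumes glucose in minimal medium, then turns to ethanol, does so weakly, possibly for lack of protein-making capacity. Both cases show earlier conditions limiting a later response.

**Problem**

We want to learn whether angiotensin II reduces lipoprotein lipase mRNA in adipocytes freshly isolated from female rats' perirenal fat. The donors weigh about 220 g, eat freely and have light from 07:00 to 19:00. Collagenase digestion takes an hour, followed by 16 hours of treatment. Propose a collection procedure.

**Solution**

The donor's hours before dissection match the days after plating and the glucose phase. Digestion cannot be assumed to erase them, so an arbitrary collection time might make responsive cells seem indifferent. However, "start early" does not transfer, because an animal's state cycles daily.

In explants from fed males, the hormone lowers this transcript after collection six or twelve hours into the light phase, but not at lights-on or mid-dark. The probable link is the abundance of phospholipase C β4, a signal relay. For females and isolated cells, that is only a lead. Pilot 13:00 against 07:00, leaving chow available and keeping digestion identical. Split each preparation between vehicle and 1 µM hormone, compare fold changes between hours, and adopt 13:00 if it gives clear suppression.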